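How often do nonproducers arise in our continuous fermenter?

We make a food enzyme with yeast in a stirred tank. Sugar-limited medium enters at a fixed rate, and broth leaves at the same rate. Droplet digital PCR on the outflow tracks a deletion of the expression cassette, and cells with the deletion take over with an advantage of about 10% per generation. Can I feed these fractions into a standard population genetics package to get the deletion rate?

Your fermenter is a chemostat, so a package built on Wright–Fisher will probably overstate deletions severalfold at that advantage, despite reproducing the takeover and its speed. Errors in timing end up in the rate.

Write a stochastic tank model covering start-up, sugar-dependent growth, mutation and outflow. Give it known deletion rates, sample it on your PCR schedule, and run the package on the output. Multiply your real estimate by the resulting true-to-fitted ratio. Expect something like a quarter, but measure it yourself, because that figure is not established across reactor configurations.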